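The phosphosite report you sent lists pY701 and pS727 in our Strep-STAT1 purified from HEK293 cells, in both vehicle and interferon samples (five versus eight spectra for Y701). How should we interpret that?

The report supports phosphorylation at both sites in both samples, but it doesn't tell you whether interferon changed either. Five versus eight spectra is within sampling noise, and spectral counts can hide even a large increase because the instrument deliberately limits repeat sequencing of a peptide.

Basal pS727 is common. Some pY701 in vehicle is also plausible, since mass spectrometry of purified protein can detect a very small phosphorylated fraction. In some systems, overexpressed STAT1 becomes phosphorylated on Y701 without type I interferon signaling, which can shrink the apparent induction, so finding the site doesn't prove the receptor pathway is active. Carryover is another possibility, particularly if the interferon sample was injected first.

The next step needs only the existing raw files. Request the injection order, site localization scores and MS1 peak areas for each phosphopeptide and its unmodified partner, including missed cleavages and, for S727, oxidized methionine forms. Normalize to several other unmodified STAT1 peptides to correct for recovery. That gives a relative change, although true occupancy needs calibration because the forms ionize differently.

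Meanwhile, blot saved inputs and eluates for pY701 and total STAT1. Strong induction means the counts simply missed it. If vehicle is already high, check the endogenous response in untransfected cells, try lower expression and include a control treated with 1 µM ruxolitinib to test JAK dependence. Background that rises with STAT1 dose and persists in IFNAR1 knockouts suggests overexpression rather than secreted type I interferon. If both samples are weak, check the interferon, harvest at 20 to 30 minutes and keep vanadate in the purification buffers. For a publishable number, use targeted PRM with heavy peptide standards on at least three biological replicates.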